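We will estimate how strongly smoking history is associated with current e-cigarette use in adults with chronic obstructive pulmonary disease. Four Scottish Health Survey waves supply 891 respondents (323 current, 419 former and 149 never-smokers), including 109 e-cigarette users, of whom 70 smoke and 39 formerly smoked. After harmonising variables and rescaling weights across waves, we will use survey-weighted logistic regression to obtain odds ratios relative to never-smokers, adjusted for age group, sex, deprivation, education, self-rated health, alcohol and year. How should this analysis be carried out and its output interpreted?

Let's fill in the table first. We have 70 users among 323 current smokers (21.7%) and 39 among 419 former smokers (9.3%). That accounts for all 109, leaving none among the 149 never-smokers.

Our reference odds are therefore zero, and both planned odds ratios are infinite. Weighting cannot create users, and adjustment cannot remove this separation. Software may still report convergence, with enormous odds ratios and even deceptively tidy survey-based intervals, but those reflect where the iterations stopped. The arbitrary baseline cancels when we compare current with former smokers, but not when we compare either with never-smokers. Firth or Bayesian penalisation would give finite values that depend heavily on the penalty.

So we should report weighted prevalence in all three groups, stating that never-smokers had 0 of 149, with a one-sided 95% upper limit of roughly 2% before allowing for the survey design. We then fit the adjusted model to the 742 ever-smokers as a subpopulation of the full design, retaining weights, strata and sampling units, with former smokers as the reference. The crude odds ratio is (70/253)/(39/380), about 2.7, which weighting and adjustment will move, since former smokers are probably older. We read this as a cross-sectional association, with observed vaping confined to people who have smoked.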